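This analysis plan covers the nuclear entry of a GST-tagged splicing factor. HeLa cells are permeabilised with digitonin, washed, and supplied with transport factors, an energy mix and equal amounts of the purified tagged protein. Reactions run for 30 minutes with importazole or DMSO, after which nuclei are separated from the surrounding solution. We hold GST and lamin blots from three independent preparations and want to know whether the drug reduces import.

The primary outcome will be a direct comparison of nuclear signal between drug and DMSO.

That comparison can mislead in living, transiently transfected cells, where importazole may reduce the total amount of tagged protein within hours. The effect varies between labs, so such work calls for whole-lysate checks and a non-nuclear control bearing the same tag. Here, however, the cargo is purified and added in equal amounts to washed, permeabilised cells. Nothing is expressing it, so no correction for falling expression is needed.

We will measure bands within the linear range, subtract local background, and divide nuclear GST by lamin to allow for differences in nuclear recovery. Within each preparation, we will divide the drug value by the DMSO value. We will report all three ratios, their geometric mean and a confidence interval calculated on the log scale.

A reproducible ratio below one will be read as reduced nuclear uptake, consistent with a role for importin β1. Imaging will confirm that the cargo lies inside the nuclei rather than on their surface.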